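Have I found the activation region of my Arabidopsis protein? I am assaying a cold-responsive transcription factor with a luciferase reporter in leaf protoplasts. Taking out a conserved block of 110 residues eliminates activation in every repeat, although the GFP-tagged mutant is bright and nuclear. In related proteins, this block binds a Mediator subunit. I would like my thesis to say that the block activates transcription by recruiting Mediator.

Most people would run a western blot, repeat the assay and then credit the block and Mediator. Those checks cannot reveal whether the deletion has incapacitated an activation element lying just outside the block.

Two sets of constructs can. Trim the protein stepwise from either end, and test the pieces on a common DNA-binding domain with a matching reporter. Also walk through the block and both neighboring stretches in the full protein, deleting about 20 residues at a time and skipping none. Subtract the empty vector signal from every reading and divide by the similarly corrected wild type from that protoplast batch.

Your idea gains support if a small deletion within the block kills activation. If only a neighboring deletion does, and that neighbor activates without the block, the activity belongs there. If none does, use fragments to explore redundancy, spacing or folding.

Swap any essential stretch for scrambled versions of equal length, since continued activation would mark it as a probable spacer. Then, if the map still fits Mediator, test several small mutations that break its binding.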